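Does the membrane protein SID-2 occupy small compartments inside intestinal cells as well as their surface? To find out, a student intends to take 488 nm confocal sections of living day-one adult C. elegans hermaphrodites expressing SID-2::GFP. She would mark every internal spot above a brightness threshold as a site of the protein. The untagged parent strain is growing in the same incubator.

Her map would include gut granules that fluoresce without GFP. Each pixel records reporter plus autofluorescence, and a threshold cannot distinguish them. Untagged worms reveal the second term alone.

In these adults, brief fixation in 95°C water removes most of that term while sparing SID-2's signal, leaving mainly reporter. Because heat disrupts some fusions and rounds the lumen, she should image both strains live and fixed with identical settings. Lacking an established duration, she can first try a few seconds to a minute, then cool promptly. If untagged spots fade and SID-2 holds its brightness and position, she should map fixed worms.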